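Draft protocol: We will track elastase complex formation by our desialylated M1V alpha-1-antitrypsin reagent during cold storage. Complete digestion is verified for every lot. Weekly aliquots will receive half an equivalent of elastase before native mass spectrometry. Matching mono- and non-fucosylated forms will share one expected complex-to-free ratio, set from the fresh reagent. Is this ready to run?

Comments: Leftover sialic acid can masquerade as two fucoses, but your digestion check covers that.

Trimmed material invites caution because losing a neighbour can silence an interaction, much as some nanobodies bind a receptor only alongside a drug. Desialylation likewise cancels core fucose's advantage in M1V, probably by removing the glycan tips through which it acts. That misleads when the digest stands in for sialylated protein. Here the digest is the reagent itself and supplies its own reference, so one expected ratio is correct. Go ahead.

1. Set the shared reference from at least three independent experiments on fresh reagent.
2. Keep the elastase dose constant each week.
3. Divide complex by free intensity, and compare both glycoforms with that reference.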